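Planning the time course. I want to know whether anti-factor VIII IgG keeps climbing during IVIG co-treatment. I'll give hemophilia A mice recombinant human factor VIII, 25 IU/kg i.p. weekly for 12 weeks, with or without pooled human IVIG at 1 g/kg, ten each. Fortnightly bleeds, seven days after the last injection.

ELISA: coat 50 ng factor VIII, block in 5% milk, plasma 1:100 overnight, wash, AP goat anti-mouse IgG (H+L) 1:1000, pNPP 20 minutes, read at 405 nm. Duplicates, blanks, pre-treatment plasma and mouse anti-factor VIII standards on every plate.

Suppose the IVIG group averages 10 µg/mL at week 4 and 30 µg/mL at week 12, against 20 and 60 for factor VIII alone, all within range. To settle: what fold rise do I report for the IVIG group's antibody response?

I picture a mouse anti-factor VIII antibody on the day of a bleed. Its antigen, only about 0.1 µg per injection, was given a week ago and has essentially gone, so the antibody circulates free. It is still surrounded by human IgG, though, perhaps a few mg/mL. After dilution it spends the night in a well with tens of µg/mL of that IgG, and I wonder whether it can still reach the coat.

IVIG does contain some factor VIII-reactive and anti-idiotypic antibodies, but they are a tiny, mostly low-affinity fraction. Dilution loosens weak complexes, and the overnight wait favours an affinity-matured mouse antibody that holds on once bound. Masking would also have to change between weeks 4 and 12 to distort the ratio, since a constant proportional loss cancels. With the same dose and bleed interval, I don't expect a large change.

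Next come the washes and the conjugate. Human IgG that stays on factor VIII or milk protein could be detected by an anti-mouse H+L reagent that isn't cross-adsorbed, and pre-treatment plasma wouldn't reveal that. An added background wouldn't cancel, so I need its size. If roughly 0.01 to 0.1% of 3 mg/mL sticks and is detected at a tenth of the efficiency, it mimics about 0.03 to 0.3 µg/mL. Even 1 µg/mL would only move the true ratio to 29/9, or 3.2, and it would take 5 µg/mL to make it fivefold. Spiking IVIG into naive plasma and the standards would check both effects cheaply, but neither is likely to explain a 20 µg/mL increase.

I would report a threefold rise, from 10 to 30 µg/mL between weeks 4 and 12. Anti-factor VIII IgG keeps climbing during IVIG treatment, by the same factor as with factor VIII alone, at about half the measured concentration.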